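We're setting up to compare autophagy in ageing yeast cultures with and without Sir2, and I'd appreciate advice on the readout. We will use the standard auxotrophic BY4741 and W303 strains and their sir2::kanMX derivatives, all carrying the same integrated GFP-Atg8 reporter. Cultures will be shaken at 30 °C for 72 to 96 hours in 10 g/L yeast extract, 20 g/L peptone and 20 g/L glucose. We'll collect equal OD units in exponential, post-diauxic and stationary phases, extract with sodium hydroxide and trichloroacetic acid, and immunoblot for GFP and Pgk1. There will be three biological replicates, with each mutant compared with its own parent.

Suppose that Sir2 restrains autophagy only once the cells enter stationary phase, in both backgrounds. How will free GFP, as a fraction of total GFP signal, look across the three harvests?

When GFP-Atg8 reaches the vacuole, the Atg8 portion is degraded while the relatively protease-resistant GFP persists. Free GFP as a fraction of total GFP therefore reports how much of the reporter has been delivered by autophagy. Taking the ratio within each lane also cancels loading differences, with Pgk1 providing a check on extraction.

Could the auxotrophies distort this over three or four days? Running out of a required amino acid or base can alter autophagy, particularly in defined medium with limited supplements. Here, yeast extract and peptone supply amino acids generously, and glucose exhaustion drives the diauxic shift. W303 carrying ade2 can run short of adenine in this medium, which may affect its baseline relative to BY4741. However, each mutant has the same nutritional requirements and medium as its own parent, and kanMX adds no new requirement. To mislead you, the markers would have to affect the deletion strain differently from its parent, and nothing here suggests that. Your paired comparisons are sound.

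In exponential phase, nutrients are plentiful and TORC1 is active, so most of the signal should be full-length GFP-Atg8, at about 40 kDa, with little free GFP at about 27 kDa. After the diauxic shift, cleavage should increase, but to a similar extent in mutant and parent because Sir2 is not yet restraining it. Once the cells enter stationary phase, the mutant lacks that brake and delivers more reporter to the vacuole. Free GFP made earlier carries over in both strains, so the gap should develop with time spent in that phase.

Expect the free GFP fraction to be low and matched at the first harvest, higher but still matched at the second, and greater in sir2Δ than in its parent at the stationary harvest, in both BY4741 and W303.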